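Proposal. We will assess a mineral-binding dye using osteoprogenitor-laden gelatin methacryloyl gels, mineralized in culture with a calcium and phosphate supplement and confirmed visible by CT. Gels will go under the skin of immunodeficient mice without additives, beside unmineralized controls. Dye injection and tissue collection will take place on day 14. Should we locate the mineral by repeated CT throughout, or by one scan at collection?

Review. Nonspecific dye retention is the obvious objection, but the unmineralized controls address it. Relying on one endpoint also invites caution, since passing states can escape it. During simulated digestion, a drug's aqueous concentration can plunge and partly recover before the final sample, possibly because solubilising capacity briefly falls short.

Such an error needs enough time for the early state to pass. Without BMP-2, mineral in these gels can be resorbed after about week 5, making a good dye seem useless. Day 14, however, lies within weeks 1–3, when mineral is expected to be detectable. Take the single scan at collection, use a fixed threshold, and compare dye location with mineral in the explants.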